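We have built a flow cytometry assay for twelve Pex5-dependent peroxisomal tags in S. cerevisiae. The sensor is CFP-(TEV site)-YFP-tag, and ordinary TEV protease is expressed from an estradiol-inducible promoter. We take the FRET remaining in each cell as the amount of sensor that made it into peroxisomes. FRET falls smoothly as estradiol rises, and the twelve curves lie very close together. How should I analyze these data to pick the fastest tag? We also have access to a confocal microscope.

Take the cells to the confocal and measure where the CFP ends up. CFP cut loose in the cytosol has no tag and remains there, whereas CFP cut loose after import is already enclosed. Its position therefore preserves the order of events.

FRET disappears in both cases. Since Pex5 can deliver folded cargo with partners attached, your sensor probably brings TEV along and gets cut inside. Overlapping curves could then come from tags that are an order of magnitude apart in import before cleavage, and better curve fitting would not separate them.

Here is how I would proceed.

1. Match sensor expression across strains. Use estradiol to cover roughly a hundredfold range of protease, and add cells lacking the protease gene.
2. Excite YFP directly and verify that it forms puncta at every dose. CFP should do so in the protease-free cells, although even a slow tag can pass that test.
3. Settle on a single dose at which you can quantify CFP in both puncta and cytosol.
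4. Draw peroxisome masks from YFP. After background subtraction, compute B as mean CFP within the masks divided by mean cytosolic CFP. Residual FRET dims CFP, so check for this by acceptor bleaching or replace CFP with RFP.
5. Convert to the fraction that entered before being cut, f = Bv/(Bv + 1 − v), using about 0.0085 for v, the peroxisomal fraction of cell volume.
6. Shortlist the tags with the largest f. Ignore small gaps, since optical blur and growth-dependent organelle volume limit accuracy.

Direct proof that TEV is carried in is lacking, so confirm the shortlist without protease. Fuse each tag to VioE with VioA and VioB in the cytosol, and look for reduced prodeoxyviolacein relative to matched *pex5Δ* cells across several expression levels. Then try the winner on your real protein, whose neighboring residues may change its performance.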